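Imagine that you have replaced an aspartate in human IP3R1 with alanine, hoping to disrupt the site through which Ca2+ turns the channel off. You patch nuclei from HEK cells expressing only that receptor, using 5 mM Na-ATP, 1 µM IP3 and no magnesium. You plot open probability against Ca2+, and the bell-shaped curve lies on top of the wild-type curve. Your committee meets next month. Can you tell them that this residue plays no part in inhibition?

Not yet, and the reason is in your pipette. The receptor responds to free ATP, with an EC50 around 150 micromolar. In cells, magnesium binds most of the ATP. You supplied about thirty times the EC50 with no magnesium, and that can conceal an inhibition defect entirely. Would more IP3 help? No, the masking persists.

So drop to 100 micromolar ATP, keeping your IP3 as it is. The bell moves rightward but loses little height. Record both genotypes at 0.05, 0.2, 1, 10, 30, 100 and 300 micromolar free calcium, and spend most of your patches on the wild-type downslope. Because you have removed a calcium buffer, use a suitable chelator, then recalculate and measure free calcium.

Fit the rise and fall separately. If the rises match but the mutant stays more active on the way down, you have selectively weakened inhibition. Confirm that at 10 micromolar IP3, and keep 5 millimolar ATP as your second condition. The evidence covers just one site, so that pairing tells you whether yours behaves similarly.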